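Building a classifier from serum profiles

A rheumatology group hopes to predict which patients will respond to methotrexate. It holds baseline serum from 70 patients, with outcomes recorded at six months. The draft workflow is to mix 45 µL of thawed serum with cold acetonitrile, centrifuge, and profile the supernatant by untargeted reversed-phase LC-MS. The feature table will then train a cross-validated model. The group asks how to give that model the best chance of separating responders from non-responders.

The acetonitrile here meets untreated serum, so protein-bound metabolites may leave with the pellet, giving the model weaker, noisier features. First bring each sample to 1% (v/v) formic acid: vortex 5 µL of 10% acid into 45 µL of serum, hold briefly on ice, then add 200 µL of cold acetonitrile. Expect more signal in both polarities and better repeatability mainly in positive mode. Less acid falls short, and acidifying afterwards recovers nothing. Better classification is not guaranteed. Confirm the analytical gain on pooled replicates, then extract every patient identically.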